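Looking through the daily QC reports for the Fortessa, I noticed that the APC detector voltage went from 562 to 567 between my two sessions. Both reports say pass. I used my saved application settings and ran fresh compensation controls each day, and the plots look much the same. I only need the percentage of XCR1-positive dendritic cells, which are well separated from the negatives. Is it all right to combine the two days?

Yes, you can combine the two days. A move from 562 to 567 volts is ordinary day-to-day variation, and both QC runs passed.

The daily QC adjusts detector voltages to keep the beads at their target brightness, and application settings use that information to keep your own signals comparable between sessions. A small voltage change is therefore what you'd expect when the system is working properly. Your fresh compensation controls also account for the spillover on each day.

The percentage of a well-separated population is a particularly forgiving readout, because a slight shift in brightness moves hardly any cells across a gate placed in the gap. Use the same gating strategy and parent population for both sessions, with each day's own compensation matrix. If you copy the gates across and the XCR1 boundary sits between the populations on both days, you can export the percentages and analyse them together without any normalisation.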